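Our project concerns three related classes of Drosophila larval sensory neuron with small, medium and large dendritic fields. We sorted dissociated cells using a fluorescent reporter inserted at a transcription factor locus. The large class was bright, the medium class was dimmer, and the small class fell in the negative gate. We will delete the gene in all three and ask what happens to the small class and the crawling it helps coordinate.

Measure the transcript directly in the small class by single-molecule hybridization, with null tissue defining background. A sorting gate, like survival after toxin ablation, splits continuous expression in two, and cells below the cutoff may still need the gene. If transcript is present and field size tracks expression, predict that deletion shrinks even these smallest fields. Compare matched segments and score stride regularity, because larvae may still crawl, only less well. This prediction extrapolates from limited evidence, so check its size in a pilot.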